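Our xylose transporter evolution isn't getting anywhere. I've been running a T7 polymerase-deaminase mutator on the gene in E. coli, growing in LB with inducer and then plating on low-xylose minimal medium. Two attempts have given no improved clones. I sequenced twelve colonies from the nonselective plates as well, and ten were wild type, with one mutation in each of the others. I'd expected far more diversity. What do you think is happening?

Most likely your mutagenesis is too weak to supply the variants you need. Two mutations in twelve clones is roughly 0.17 per gene, although that is a noisy estimate. A large population would still contain many single mutants, but few combinations, and a deaminase mostly makes transitions, so many amino acid changes are out of reach.

Measure the rate before selecting again. Put a reporter that your deaminase can revert, such as an inactivated resistance gene, behind the T7 promoter and compare induced, uninduced and no-mutator cultures. Sequence the mutator plasmid and target promoter from the end of a run too, since broken mutators can take over. If you use a cytidine deaminase, check that you have an ung deletion or Ugi, because uracil repair erases most edits.

If the system is intact, titrate the inducer and run five to ten daily passages at 1:100 to 1:1000 from fresh transformants, aiming for one or two mutations per gene. More inducer can backfire, as transporter overexpression is often toxic.

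Then enrich at least 100 million washed cells through serial transfers in low-xylose liquid medium, which reveals modest advantages better than plates. Confirm first that growth depends on your transporter, since native XylE and XylFGH could mask improvements. If diversity rises but nothing wins, switch to error-prone PCR or site-saturation libraries for a broader range of substitutions.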